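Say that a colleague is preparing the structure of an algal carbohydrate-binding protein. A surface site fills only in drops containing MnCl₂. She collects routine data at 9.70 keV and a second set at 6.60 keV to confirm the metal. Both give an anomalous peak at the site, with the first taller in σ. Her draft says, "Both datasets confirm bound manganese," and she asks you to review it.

Anomalous peaks arise from scattering that rises abruptly at an element's absorption edge and persists at higher energies. Manganese therefore contributes to both of her maps, while zinc would contribute strongly at 9.70 keV. A site filled by adding manganese may hold unadded zinc, and her data fit either manganese or a mixture. The taller peak cannot decide between them, because σ depends on the noise in each dataset.

She should acquire a fluorescence spectrum at approximately 12 keV. If zinc is absent, she can confirm manganese in the customary way. If it is present, she should scan the edges and use a single crystal to collect near 9.60 and 9.70 keV and near 6.50 and 6.60 keV, plus either side of any other detected metal's edge. The maps need matching phases, resolution and scale, and well-ordered sulfurs are the first thing to try for scaling.

The revised sentence should name whichever metals produce a jump. For now, it should read, "Manganese was modeled provisionally, and zinc has not been excluded."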